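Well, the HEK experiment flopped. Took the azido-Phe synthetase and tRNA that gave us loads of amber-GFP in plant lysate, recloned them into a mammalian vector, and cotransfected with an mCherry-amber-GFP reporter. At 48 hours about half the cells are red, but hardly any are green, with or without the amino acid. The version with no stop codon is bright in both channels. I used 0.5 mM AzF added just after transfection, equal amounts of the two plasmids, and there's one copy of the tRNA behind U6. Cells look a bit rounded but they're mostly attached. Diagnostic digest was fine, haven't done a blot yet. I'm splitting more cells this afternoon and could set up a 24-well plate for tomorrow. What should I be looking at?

Look first at the tRNA cassette. One U6 copy often gives too little, and a design made for T7 transcription in lysate may be poorly processed in cells. Sequence the plasmid, checking for a leftover leader or ribozyme and a missing Pol III terminator. The usual fix is about four U6 or H1 driven copies of the Bacillus stearothermophilus tyrosyl amber suppressor, without an encoded CCA, assuming your synthetase is E. coli derived.

Next comes the synthetase, so check its Kozak sequence and frame, and blot if it's tagged. It may also have been inactive all along: in tobacco BY-2 lysate, AzF and the E. coli tyrosine suppressor tRNA can give signal without it, probably through host enzymes. Other plant lysates may differ, so run yours with and without synthetase if you haven't, and credit the enzyme only for a clear increase. AzF is less likely, since 0.5 mM normally works.

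Tomorrow, use 500 ng DNA per well and try reporter to suppressor plasmid ratios of 1:1, 1:3 and 1:9, each with 0, 0.5 and 1 mM fresh AzF, protected from light. Neutralise the dosed medium if your stock is in NaOH, and run the no-stop reporter with AzF, vehicle and neither to track down the rounding.

If you can borrow working mammalian tRNA and synthetase plasmids, use the remaining wells to add each separately and both together. Whichever restores green identifies the weak part. Read GFP within red cells at 48 hours, ideally by flow. If changing the ratio gives only a small gain and your synthetase proves active, move it into an established multicopy tRNA vector from Addgene.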